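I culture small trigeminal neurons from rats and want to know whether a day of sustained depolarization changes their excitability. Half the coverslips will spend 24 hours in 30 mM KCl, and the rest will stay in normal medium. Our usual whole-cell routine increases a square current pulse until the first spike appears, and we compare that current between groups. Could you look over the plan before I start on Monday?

Add slow ramps to every recording. A square pulse can trigger a spike before sodium channels inactivate, so weakened cells may look normal. A ramp allows time for inactivation, which is probably why it exposes the loss.

Within an hour of washout, measure resting potential and input resistance, then hold at −60 mV. Deliver 1 s ramps, raising the peak by 10 pA until firing is reliable or you reach 1 nA. That ceiling comes from mouse work, so check that most of your rat controls fire below it.

Next, find rheobase, the smallest effective current, with 1 s square pulses in 10 pA increments. Count spikes at one, two, three and four times that value, since groups may separate only at the top.

Your main outcomes are ramp rheobase and the fraction firing to ramps, the latter compared by Fisher's exact test. A cell that fires to pulses but never to ramps is a result. Keep it as censored at 1 nA, because discarding it understates the effect. Then repeat the rheobase comparison among responders alone.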